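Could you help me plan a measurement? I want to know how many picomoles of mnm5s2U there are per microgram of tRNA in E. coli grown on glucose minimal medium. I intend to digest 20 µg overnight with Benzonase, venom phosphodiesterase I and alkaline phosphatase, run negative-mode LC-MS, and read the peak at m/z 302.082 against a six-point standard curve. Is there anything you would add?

Add two ions, because your curve counts only free nucleoside. These enzymes leave a few percent of mnm5s2U as a resistant dinucleotide (m/z 608.107) and an unknown share as an unidentified product 154 Da heavier than the nucleoside (456.1 ± 0.2). Search one digest's entire full-scan chromatogram for both, confirming them by isotope pattern, modified-base fragments and absence from an enzyme-only blank. A tiny dinucleotide peak does not establish full recovery. Monitor all three forms, apply no fixed correction, and report your picomoles as a lower bound until both extras prove negligible or are accounted for.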